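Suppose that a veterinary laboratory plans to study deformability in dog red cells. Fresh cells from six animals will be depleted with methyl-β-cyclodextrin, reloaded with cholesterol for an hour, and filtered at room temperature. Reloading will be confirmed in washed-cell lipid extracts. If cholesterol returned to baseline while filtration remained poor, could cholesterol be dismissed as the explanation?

The argument lets the presence of a component vouch for the structure built from it. Such evidence tends to exaggerate success, because it is blind to whatever else must happen before function appears. Pancreatic progenitors derived from stem cells, for example, can carry the expected markers and still generate few insulin-making cells.

Here the marker is total cholesterol, and the untested requirement is its arrangement in the membrane. An incomplete rescue could be accepted as complete, and cholesterol dismissed without a fair test.

In human red cells, add-back can restore the full amount while cholesterol-rich rim domains remain absent and filterability stays impaired. For dogs this is a suspicion, to be settled by live confocal imaging. Start with the human conditions, labelling with 0.55 µM of the cholesterol probe mCherry-D4 for 25 minutes at 20 °C. Establish first that untreated cells have rim domains and that depletion removes them. Then count rim and central domains after reloading. Unless both number and position recover, leave cholesterol's role open.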